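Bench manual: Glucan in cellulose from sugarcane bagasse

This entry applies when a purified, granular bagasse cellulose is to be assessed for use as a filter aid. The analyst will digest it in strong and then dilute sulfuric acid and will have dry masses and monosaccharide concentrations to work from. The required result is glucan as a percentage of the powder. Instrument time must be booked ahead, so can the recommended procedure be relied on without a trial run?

A rushed analysis may report too little glucan because some cellulose never dissolved, and normalising the sugars to 100% will disguise the error.

You can rely on the conversion factors, the comparison with dry mass, and Avicel PH-101 hydrolysing almost completely after a one-hour swell. You cannot assume that either swelling treatment below suits bagasse cellulose. Both the failure and its remedy are known from just one batch of hardwood Emcocel HD90, so book a trial.

1. Weigh about 5 mg of dried sample and of Avicel, each in triplicate. Avicel shows what good recovery looks like in your hands.
2. Add 50 µL of 72% sulfuric acid, wetting all the powder so that the acid can reach it. Swell for one hour at room temperature with occasional mixing.
3. Carefully add 1.45 mL of water and autoclave for one hour at 121 °C to release the monosaccharides.
4. Centrifuge and inspect for a pellet before analysing the supernatant, since chromatography cannot see solids.
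5. Add 0.90 times the hexose mass to 0.88 times the pentose mass. The factors remove water gained in hydrolysis, so the sum should approach the dry mass. This is the essential check.
6. Interpret deficits with care. Replicates can scatter by several per cent, and lignin, extractives, moisture and degradation must be ruled out before undissolved cellulose is blamed.
7. If the sample resists, ball-mill it and repeat with four hours of swelling at room temperature. Apply both changes because their separate contributions are unknown. Four hours is a working value, and even Emcocel remains about 6–7% short.
8. Compare treatments. Higher glucose shows that one hour was inadequate. Lower xylose or mannose signals degradation, and the longer swell is unproven for hemicellulose-rich material.
9. Retain one hour if no pellet forms and recovery matches Avicel within scatter. Otherwise, choose milling with four hours if it gains glucose and preserves the other sugars, and record the remaining shortfall.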